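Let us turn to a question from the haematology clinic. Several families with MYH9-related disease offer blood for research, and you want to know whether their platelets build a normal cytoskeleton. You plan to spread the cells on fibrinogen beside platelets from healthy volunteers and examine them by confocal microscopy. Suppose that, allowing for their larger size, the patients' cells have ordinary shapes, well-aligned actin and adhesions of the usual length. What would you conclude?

A quick verdict of "intact" would mistake normal shape for normal packing. In healthy human platelets, mild myosin inhibition with blebbistatin loosens actin bundles and vinculin clusters and dims myosin clusters, all while confocal morphology looks normal. Whether MYH9-related disease does likewise is unsettled, so you have to look.

Stain patient and volunteer samples together, because these signals depend on labelling. Use τSTED to take profiles across actin bundles, and divide cumulative intensity by width. Threshold myosin IIA clusters and find their median intensity. Then use STORM and DBSCAN to measure the area and localization density of vinculin clusters inside adhesions. Compare the groups, since this is not a tested diagnostic for one patient.

Also split your volunteers' platelets between vehicle and 3 μM blebbistatin. You should see less actin intensity per width with the drug. Without that drop, normal patient values are no evidence of an intact cytoskeleton. With it, go ahead, and describe the patient group as intact only if all three readouts match the untreated volunteers.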